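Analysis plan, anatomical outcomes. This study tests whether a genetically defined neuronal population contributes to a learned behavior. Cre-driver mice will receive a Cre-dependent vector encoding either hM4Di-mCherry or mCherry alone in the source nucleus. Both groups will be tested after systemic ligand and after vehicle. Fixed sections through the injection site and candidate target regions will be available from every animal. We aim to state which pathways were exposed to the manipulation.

We will define the projection range from the mCherry-only animals. Staining in the hM4Di-mCherry group will be reported as receptor location. The fusion may be undetectable in some axons despite amplification, although inhibition at the soma can still reduce their output. Using it as the map could therefore overstate specificity.

Before comparing groups, we will verify comparable serotype, promoter, titer, volume, coordinates and expression time, and similar cell-body labeling, including spread into adjacent nuclei. Matched target sections will share one staining run and the same imaging settings.

Every target labeled by free mCherry will be classed as potentially affected, however faint its fusion signal. We will claim preferential targeting only if both maps show the same preference. Because a comparison between animals also reflects injection and expression differences, we will derive no correction factor from it.

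Anatomy alone will not classify an output as inhibited or spared. Either description will require release measurements with and without ligand. Attributing the behavior to one projection population will require a further experiment that restricts receptor expression to it.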